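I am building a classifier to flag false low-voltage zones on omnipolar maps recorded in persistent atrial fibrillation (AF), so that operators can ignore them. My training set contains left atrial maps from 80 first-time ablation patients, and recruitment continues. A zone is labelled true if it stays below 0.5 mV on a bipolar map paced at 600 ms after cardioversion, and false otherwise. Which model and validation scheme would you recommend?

Repair the labels before choosing a model. Your false class includes tissue that looks normal when paced slowly but loses voltage near AF rates. Perhaps nine in ten of those zones would reproduce under fast pacing, so an accurate classifier would teach operators to disregard reproducible findings.

In new patients, obtain bipolar maps at 600 ms and then 250 ms before ablation, with matching catheter, settings, pacing site and density. Insist on 1:1 capture and pause for falling blood pressure. Pair points within 3 mm along the surface and retain your 0.5 mV cutoff.

Use three labels. An AF zone is fixed when low on the slow map, functional when low only on the fast map, and unconfirmed when normal on both. Your existing false labels become indeterminate and should be withheld from training. Evidence on the return rate is still sparse, so measure it in your new cases.

Then start with multinomial logistic regression, cross-validated by patient. Describe its output as predicted reproducibility, because these labels establish neither fibrosis nor benefit from ablation.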